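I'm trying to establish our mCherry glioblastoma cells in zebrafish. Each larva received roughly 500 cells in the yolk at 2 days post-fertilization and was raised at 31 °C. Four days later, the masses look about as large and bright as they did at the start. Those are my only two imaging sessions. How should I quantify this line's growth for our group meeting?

Matching first and last images arise when little changes, when division balances death, or when a graft grows and then shrinks. Your ratio cannot distinguish these histories. Yolk burden can go up, hold, or go down, and glioblastoma can idle there yet grow in the brain.

Present the ratio as provisional. Then inject yolk and brain groups side by side at 31 °C and image daily, noting larval age. Findings vary among labs, so only this check settles your case.

Define B as area times mean intensity, totaled across tumor sites, and confirm that it scales with injected cell number. Graph it as a percentage of baseline. Without a peak, give B(final)/B(0). With one, fix its day for the main experiment and give B(peak)/B(0) and B(final)/B(peak).

A hidden peak can be substantial. One mouse melanoma model at your temperature reaches about 1.7 times baseline in three days, or 2.5 times for tumor-repopulating cells, before crashing at 5 to 6 days post-fertilization. Dexamethasone blocks the crash, hinting at immune rejection, so test it against vehicle if yours falls.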